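Read hastily, a slow band of guanine-rich DNA on a native gel means several strands bound together. A single folded strand can lag just as far, however, because its loops also govern mobility. Position narrows the candidates without choosing among them.

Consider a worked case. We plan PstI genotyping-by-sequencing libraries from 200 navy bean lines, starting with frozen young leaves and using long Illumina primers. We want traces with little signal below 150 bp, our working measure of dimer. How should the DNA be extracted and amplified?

The measure assigns a whole size window to one kind of molecule, so every other occupant inflates it. The window corresponds to the slow band, and dimer to the presumed multimer. The unexpected occupant in common bean is a product near 90 bp, probably amplified from mitochondrial DNA through partial primer annealing. Measures aimed at dimers would leave its template in place.

Remove that template before lysing nuclei. Resuspend ground leaf in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Spin at 200 g for 10 minutes and extract the pellet. To discourage partial matches, use about 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds. Examine the traces, and only then gel-select at 200 to 500 bp.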